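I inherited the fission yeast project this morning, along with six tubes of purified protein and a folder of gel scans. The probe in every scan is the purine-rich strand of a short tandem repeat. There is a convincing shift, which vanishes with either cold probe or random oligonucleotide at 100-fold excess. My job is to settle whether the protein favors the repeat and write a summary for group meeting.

My first impulse is to write "nonspecific," but would a selective protein look any different? With a hundred competitors per probe, even much weaker binding could empty that band. And nobody has tried the pyrimidine-rich strand, so the best target may never have been in the tube. I need each strand alone, the duplex and scrambles matched in length and composition. I'll titrate protein over each by surface plasmon resonance and compare apparent dissociation constants. Until then, my summary will say that it binds DNA and its preference is still open.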